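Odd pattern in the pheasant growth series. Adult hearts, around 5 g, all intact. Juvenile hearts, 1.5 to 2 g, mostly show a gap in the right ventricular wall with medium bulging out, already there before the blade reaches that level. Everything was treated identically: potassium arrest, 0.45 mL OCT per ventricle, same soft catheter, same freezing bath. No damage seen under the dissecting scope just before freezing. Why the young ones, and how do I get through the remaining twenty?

You're most likely overfilling them. Your 0.45 mL is about half a stroke volume for the adults but more than a whole one for the juveniles, and even one can rupture the thin right wall. It probably survives filling, then splits as the OCT expands on freezing, which explains the normal inspection.

Estimate stroke volume in mL as 0.175 × M^1.05, where M is heart mass in grams, and use half, giving about 0.13 to 0.18 mL per ventricle. Treat that as a ceiling, inject slowly and leave the outflow open so excess escapes.

Freeze and section two before committing the other eighteen. If either splits, reduce the volume further or let the chambers fill passively in OCT.

Exclude the torn hearts from wall measurements and flag the intact juveniles already processed, because stretching will have thinned their walls and could distort your growth curve.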